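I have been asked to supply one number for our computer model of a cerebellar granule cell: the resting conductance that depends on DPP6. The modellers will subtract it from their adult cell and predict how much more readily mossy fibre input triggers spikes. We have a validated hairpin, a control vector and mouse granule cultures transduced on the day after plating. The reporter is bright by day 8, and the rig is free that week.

Whatever I measure will carry into every simulation, so the age of the cells matters more than the free rig. At days 8–10 these neurons are still changing electrically. They settle at about two weeks, when losing DPP6 changes conductance much more. An early number would make the model understate the gain in excitability. Same-day controls correct for drift, but neither they nor dividing by capacitance can recover an effect that has yet to develop.

I will book days 14–18 from plating and arrange feeding and spare coverslips accordingly. First I need control cells to fire strongly and repetitively without sodium channel blockers, with no daily trend in resting potential or input resistance. Then I will interleave the groups, calculate G = ΔI/ΔV from small steps near rest, and hand over control G minus knockdown G with its uncertainty.

Could I just scale up a day-8 value? No, the evidence on timing is only qualitative, and no correction factor is known. Sampling both groups near days 10, 14 and 18 would show how our own cultures behave.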